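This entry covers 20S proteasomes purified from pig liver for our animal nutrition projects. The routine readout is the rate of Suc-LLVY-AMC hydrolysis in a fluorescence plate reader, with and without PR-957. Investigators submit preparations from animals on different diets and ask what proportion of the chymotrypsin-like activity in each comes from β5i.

1. Secure a verified β1–β2–β5i reference alongside standard, β1i–β2–β5i and immunoproteasome references, preferably porcine. In human material, β1–β2–β5i is the β5i subtype least sensitive to PR-957. That evidence is limited, so establish the pattern for pig.
2. Titrate references and samples from 10 nM to 10 µM. Match enzyme concentration and pre-incubation, because both affect apparent potency. Record I = 1 − treated rate/vehicle rate.
3. Set the working dose where β1–β2–β5i is fully blocked and standard proteasome is spared, or where their curves differ most. A dose just sufficient for immunoproteasome can leave β5i activity that is misread as β5, while an excessive dose inhibits β5 itself.
4. Assuming activities add, compute f = (I_sample − I_standard)/(I_reference − I_standard) twice. Immunoproteasome gives the low limit and β1–β2–β5i the high limit, since the mixture is unknown.
5. If β1–β2–β5i is unavailable, use the highest dose sparing standard proteasome. Report a lower bound, because some β5i may escape.
6. Immunodeplete β5i and reassay. A drop in resistant activity points to incomplete inhibition.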